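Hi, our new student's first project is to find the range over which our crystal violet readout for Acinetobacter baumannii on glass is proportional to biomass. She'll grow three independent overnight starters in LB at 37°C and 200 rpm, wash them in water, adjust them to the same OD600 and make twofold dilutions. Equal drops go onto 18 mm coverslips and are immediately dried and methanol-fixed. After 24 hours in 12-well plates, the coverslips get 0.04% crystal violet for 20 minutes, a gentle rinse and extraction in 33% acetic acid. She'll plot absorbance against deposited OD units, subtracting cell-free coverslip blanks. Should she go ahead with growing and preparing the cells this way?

The absorbance will register whatever crystal violet survives the rinse and dissolves in acetic acid. I need to know whether the preparation could add bound dye that isn't cells, or lose cells that she has counted as deposited.

Dried LB would leave peptides and other material that could hold dye and would dilute in step with the bacteria, mimicking proportionality. Washing removes that, and using water also avoids salt crusts that could loosen the dried spot. Dye held by the glass or the well is covered by the cell-free coverslips.

Water does make me consider lysis, since that would release dye-binding DNA and upset the relation between OD and mass. But stationary-phase A. baumannii has a wall that readily withstands a brief hypotonic wash, and she sets the OD afterwards, so washing losses don't enter the horizontal axis. The drops are dried and fixed immediately, which leaves little time for starvation or growth, and fixed cells won't multiply during the following 24 hours. Viability doesn't matter to this stain.

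A plateau could arise because thick deposits stain incompletely or shed cells, or because the reader saturates. Fixation and gentle rinsing limit shedding, and the others are among the practical limits her dilution series is meant to find. Equal drop volumes keep the footprints similar, and extracting the whole coverslip largely averages out drying rings. Three independent starters will show whether the range is reproducible.

I also note that washed planktonic cells carry less matrix than a biofilm, so her slope won't convert biofilm absorbance directly into cell numbers. That limits later interpretation, but finding a proportional range needs known relative amounts of uniform material, which this preparation supplies.

I see little risk that the growth or preparation will distort the answer, so she should go ahead as planned.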